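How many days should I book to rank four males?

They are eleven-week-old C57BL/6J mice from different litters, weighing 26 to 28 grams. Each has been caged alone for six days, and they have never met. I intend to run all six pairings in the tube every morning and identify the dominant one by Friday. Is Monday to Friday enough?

Best answer: Consistent tube wins mostly reflect relationships formed elsewhere. Your strangers have none, so expect winners to be flipping still on Friday. First spend about six days letting every pair meet once in each male's home cage, for 30 to 60 minutes under dim red light. The male with the larger share of the pair's defensive time should rank lower, whereas attacks and weight tell you little. Then run two tube round robins daily for at least seven days. Results differ among labs, so check that your winners repeat above chance and ranks hold for four round robins.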